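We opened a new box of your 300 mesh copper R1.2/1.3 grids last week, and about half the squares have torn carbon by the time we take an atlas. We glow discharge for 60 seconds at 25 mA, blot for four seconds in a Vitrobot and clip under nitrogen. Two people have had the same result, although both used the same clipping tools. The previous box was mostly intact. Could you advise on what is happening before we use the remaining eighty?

The likeliest cause is weaker carbon in the new box, from batch variation or transit damage, since the previous box survived. A bent or misaligned clipping tool is next, as both users shared it. Your glow discharge is also fairly strong and could be weakening a marginal film.

Please set the rest aside and inspect three or four untouched grids from different parts of the box under a light microscope. If they are intact, check them again after glow discharge and after clipping at room temperature, alongside an old grid if you have one.

Tears in untouched grids mean the box is faulty, so send us the lot number and images with a replacement request. If they appear after glow discharge, try 15 mA for 20 to 30 seconds. If they follow clipping, especially with bent bars or damage near the rim, borrow another tool set and check that each grid sits flat in its ring.

If everything survives, freeze four grids with the gentler discharge and a lower blot force, checking that the tweezers are straight and centred between the pads. Four seconds is a normal blot time. Clip two with each tool set and compare atlases. Should both pairs still tear, switch to another lot for important samples and keep the unused grids for us to examine.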